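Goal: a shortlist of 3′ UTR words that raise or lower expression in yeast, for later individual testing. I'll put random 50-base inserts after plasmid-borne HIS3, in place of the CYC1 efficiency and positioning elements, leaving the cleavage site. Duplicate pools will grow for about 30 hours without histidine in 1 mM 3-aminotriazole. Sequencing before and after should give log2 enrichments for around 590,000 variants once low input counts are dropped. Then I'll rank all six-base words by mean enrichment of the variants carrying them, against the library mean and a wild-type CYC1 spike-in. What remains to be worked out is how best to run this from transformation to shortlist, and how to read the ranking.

Your library gives ample coverage of six-base words. With 45 positions per insert and 4,096 possible words, each appears in roughly 6,500 variants, so unrelated flanking sequence largely averages out.

Could fixing the length at six hide better motifs? A shorter motif will appear as a family of hexamers sharing a core, and a longer one as overlapping hexamers. You would lose only elements whose parts do almost nothing alone. Yeast efficiency and positioning elements are about six bases long and tolerate variation, so this is unlikely to spoil a shortlist.

Base composition could also lift AU-rich words together, since they tend to share inserts. That may reorder modest hits, but is unlikely to explain the strongest. Comparing inserts of similar AU content will separate the two.

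Go ahead as planned. Use a his3 deletion host and a centromeric plasmid, aim for several million transformants, and expand with histidine under selection for a separate plasmid marker. Sample the input, wash, and keep both selections in exponential growth with at least 100 cells per variant at each transfer. Sequence to roughly 50 to 100 reads per variant, filtering on input only and retaining dropouts with a pseudocount. Expect UAUAUA and related efficiency elements at the top, with GC-rich words probably low and most variants below wild-type CYC1. Read scores as average effects on His3-dependent growth in this weakened UTR, rather than fold changes in expression. Cluster overlapping words, then test representatives from both ends in several backgrounds alongside point mutants.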